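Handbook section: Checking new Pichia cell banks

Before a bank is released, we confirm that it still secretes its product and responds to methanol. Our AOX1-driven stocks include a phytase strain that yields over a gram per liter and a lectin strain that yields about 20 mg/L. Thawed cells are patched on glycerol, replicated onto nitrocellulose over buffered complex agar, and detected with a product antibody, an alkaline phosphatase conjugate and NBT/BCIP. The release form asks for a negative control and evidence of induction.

Do not reject a bank because it stains without methanol. A strong secretor such as the phytase strain can be as dark at 0% as at 1%. Leaving glycerol probably derepresses AOX1 enough for hours of accumulated protein to saturate the stain.

1. Patch an empty-vector strain beside the test strain on every membrane, and enter it as the negative control. It cannot make the product, whereas an uninduced producer may. Include a known strong secretor, probed with its own antibody, and expect it to be dark throughout.

2. Replicate onto 0, 0.01, 0.05, 0.1, 0.2, 0.3 and 1% methanol. The low doses matter because a weak secretor's visible response is likely to emerge around 0.05–0.2%.

3. Incubate the methanol-free plates separately, because vapor from other plates could induce them.

4. Wash off all cells before immunostaining, because their phosphatases also convert NBT/BCIP.

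5. Develop all phytase membranes for one fixed time, and set a separate time for the lectin membranes. Watch closely, since color can appear within 30 seconds.

6. Read the empty-vector patches first. If they stain, resolve endogenous phosphatase or nonspecific antibody binding before judging the bank.

7. Choose the lectin strain's routine dose from its own response. About 0.2–0.3% is a reasonable first guess.

8. If the phytase patches look alike, assess induction by Western blotting serial dilutions of supernatants from induced and uninduced cultures of matched density. Extra low methanol doses cannot help when zero already saturates. Shorter incubation or a repressing glucose plate may restore contrast, but each needs a pilot.

The evidence for full staining without methanol is thin, the explanation is untested, and vapor has not been excluded as a cause. Steps 3 and 8 let you check your own stock. Do not extend the expectation to liquid yields, minimal media or repressing plates.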